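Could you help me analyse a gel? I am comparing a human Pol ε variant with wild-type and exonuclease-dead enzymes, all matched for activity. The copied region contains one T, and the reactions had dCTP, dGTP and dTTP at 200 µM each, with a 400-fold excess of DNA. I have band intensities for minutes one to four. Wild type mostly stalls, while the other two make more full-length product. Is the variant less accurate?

Full-length bands arise when the enzyme inserts a wrong nucleotide and extends it. At template C, wild type can do this as readily as exonuclease-dead enzyme, mainly using A, which hides proofreading. Your test base is T, with high dNTPs and excess DNA, so the usual reading applies.

Calculate 100 × full-length / (full-length + stalled) and average the time points if they are steady. Higher bypass than wild type means lower accuracy under these conditions. Results vary between laboratories, so confirm the gap between your controls in a repeat.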